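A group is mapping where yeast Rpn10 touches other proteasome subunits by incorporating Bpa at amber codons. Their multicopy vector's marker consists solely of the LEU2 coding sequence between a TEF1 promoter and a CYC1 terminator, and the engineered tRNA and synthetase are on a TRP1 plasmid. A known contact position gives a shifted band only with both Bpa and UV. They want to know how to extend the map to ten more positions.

A shifted band requires Bpa incorporation, illumination, and a partner within about 3 angstroms. Blank lanes therefore inform on contact only when the first two conditions hold.

Incorporation reportedly suffers when native DNA upstream of LEU2 brings along a leucine tRNA gene, as in pESC-LEU. This marker contains only LEU2's coding sequence, so that gene is absent and nothing needs deleting.

It follows that the group should build all ten mutants in the present vector, confirm Bpa-dependent full-length protein for each, and score light-dependent shifts alongside their working control.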